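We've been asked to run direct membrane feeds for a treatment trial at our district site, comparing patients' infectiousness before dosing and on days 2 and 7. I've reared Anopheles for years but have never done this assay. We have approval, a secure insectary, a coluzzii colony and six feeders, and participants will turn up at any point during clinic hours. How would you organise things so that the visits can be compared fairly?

I'd bring each participant back at their baseline time of day and feed immediately after every draw, keeping everything else fixed.

1. Stagger rearing so females are always 3 to 5 days old. Stagger sugar removal too, giving each batch about six hours' starvation.
2. Draw into prewarmed heparin tubes, hold at 37°C and feed within 10 minutes, since cooling activates gametocytes.
3. Use two or three feeders per visit, with about 30 females each, for 15 to 20 minutes. Keep every cup dark from three hours before feeding until about 18 hours after. Darkness can raise falciparum infection, so uneven lighting could mimic a drug effect.
4. Remove unfed females, hold the rest at 26 to 28°C and 80% humidity, and dissect at least 30, blinded, on day 7.
5. Record gametocyte density, delays, batch and survival. Compare the proportion infected against each participant's baseline.

Pilot with a few gametocyte carriers first to confirm that your colony feeds well and becomes infected. Include dark and lit cups, as the effect is uncertain for morning feeds and patient isolates.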